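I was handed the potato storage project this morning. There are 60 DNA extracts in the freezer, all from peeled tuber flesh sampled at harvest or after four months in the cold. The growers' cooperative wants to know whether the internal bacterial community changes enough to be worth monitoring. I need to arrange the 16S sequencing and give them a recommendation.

These tubes hold mostly potato DNA. With universal primers, "no change" might simply mean too few bacterial reads. I'll try chloroplast-discriminating V5–V7 primers, cut away the longer mitochondrial product and sequence a handful first. Other people's outcomes range from nearly clean to overwhelmingly host, so I need my own check.

If potato persists, I'll see which organelles are responsible and add exactly matching, 3′ C3-capped blockers against their rRNA genes to the first PCR. Mitochondria alone might need blocking, or plastids too. I'll compare blocked and unblocked libraries before committing all 60.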